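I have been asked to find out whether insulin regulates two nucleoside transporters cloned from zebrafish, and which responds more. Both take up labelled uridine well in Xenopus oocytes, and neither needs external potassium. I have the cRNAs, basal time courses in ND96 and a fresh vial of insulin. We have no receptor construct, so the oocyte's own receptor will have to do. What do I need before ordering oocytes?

My first decision is the buffer. Even the 2 mM K⁺ in ND96 can hide a severalfold response through the native receptor, and repeating the assay would only repeat the false negative.

I'll express in ND96, then rinse into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. The oocytes will stay in that for 30 minutes of insulin, at 50 nM to 1 μM, and for an uptake period short enough to remain linear. I'll run ND96 alongside, with untreated and water-injected groups in each buffer.

Removing K⁺ might lift one baseline more than the other, so a ratio alone could mislead me. After subtracting background, I'll calculate both stimulated divided by basal and stimulated minus basal, and label any ranking with its buffer.

The evidence comes from urate transporters, so my parallel buffers must show whether it carries over. If nothing moves, I'll check phospho-Akt before believing it. If uptake rises, I can claim a capacity to respond, though its size in a fish remains unknown.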